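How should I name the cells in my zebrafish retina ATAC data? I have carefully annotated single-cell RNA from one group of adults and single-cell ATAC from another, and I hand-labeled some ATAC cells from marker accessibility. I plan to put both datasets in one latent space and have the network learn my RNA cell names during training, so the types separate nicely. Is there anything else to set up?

Leave the names out of training at first. Adding an RNA-label classifier usually fails to improve transfer, and with GLUE you should expect lower accuracy, even for types present in both datasets. Sharpening RNA boundaries may weaken alignment with ATAC, although that explanation is untested.

Run GLUE unsupervised on counts, then give each ATAC cell the majority label of its 30 nearest RNA neighbors. If you still want supervision, compare both versions on your hand-labeled ATAC cells, with identical seeds and voting. Keep it only if mean per-type recall improves beyond run-to-run variation in fish not used for tuning.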